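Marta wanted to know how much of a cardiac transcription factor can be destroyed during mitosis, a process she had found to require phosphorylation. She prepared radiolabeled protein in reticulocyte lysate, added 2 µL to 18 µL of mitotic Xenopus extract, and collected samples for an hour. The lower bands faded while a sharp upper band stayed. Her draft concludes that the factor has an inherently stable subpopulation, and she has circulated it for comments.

The conclusion is premature. Phosphorylation during translation may have pushed some molecules toward protective hyperphosphorylation, inflating the residue. Marta should divide a fresh translation, reserve one part, and expose the other to bead-linked alkaline phosphatase for 30 minutes at 37°C, until only the fastest band remains. After desalting both on spin columns, which retain the beads, she should assay them together and total every band against time zero. A delayed, weaker upper band would mean she underestimated the degradable fraction. Only one factor provides a precedent, so matching curves would let her drop the treatment.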